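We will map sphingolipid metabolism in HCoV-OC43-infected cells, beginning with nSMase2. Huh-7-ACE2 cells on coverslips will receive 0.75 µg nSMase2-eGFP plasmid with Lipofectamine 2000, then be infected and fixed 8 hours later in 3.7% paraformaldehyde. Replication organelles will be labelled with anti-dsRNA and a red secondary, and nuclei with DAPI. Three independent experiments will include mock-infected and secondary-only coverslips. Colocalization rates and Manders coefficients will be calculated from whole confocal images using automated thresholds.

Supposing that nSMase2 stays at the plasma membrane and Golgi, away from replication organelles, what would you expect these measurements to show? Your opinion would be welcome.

If nSMase2 stays put, green signal should outline the cell and mark the Golgi, while dsRNA forms separate cytoplasmic puncta. Some puncta will lie closer to the Golgi or cell surface than a confocal can resolve, giving a little incidental overlap.

Could the eGFP tag itself produce colocalization? It would have to draw the fusion to replication organelles, or be cleaved off and collect there. However, eGFP has no targeting signal for these membranes or particular affinity for dsRNA, and here it is tethered to a membrane-anchored enzyme. A little free eGFP would give a faint, diffuse signal that thresholding would largely remove.

Mock and secondary-only coverslips will establish the red background, although their coefficients mean little without real dsRNA signal. In whole images, cells that are only transfected or only infected will lower the overlap further.

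I would therefore expect low colocalization rates and low Manders coefficients in both directions across all three experiments, somewhat above zero, with visibly separate red and green structures in doubly positive cells.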